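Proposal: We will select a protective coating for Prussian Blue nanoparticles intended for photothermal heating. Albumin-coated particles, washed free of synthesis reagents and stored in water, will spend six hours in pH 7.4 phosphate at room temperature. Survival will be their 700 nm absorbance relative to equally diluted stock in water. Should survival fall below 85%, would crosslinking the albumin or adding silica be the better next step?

Review: Leftover reagents might be suspected of attacking the particles, but your washing addresses that. My concern is that one optical difference is assigned wholly to one process. If something else contributes, that process looks larger than it is. Yeast biologists meet this when they estimate DNA end trimming from total staining of a DNA-binding protein, which also forms unexplained clumps even in cells that cannot trim.

Your assay likewise registers loss where nothing has broken down. Going from water to pH 7.4 moves the peak from about 706 to 685 nm and reversibly weakens it by roughly 20% in seconds. Even fully intact particles would miss your threshold, and you could abandon an adequate coating.

Before trying either modification, change the normalization. Blank with buffer, dilute into that buffer at temperature, and take a reading within one minute as 100%. Keep the wavelength and pH constant, and divide the six-hour value by it. Do not simply add back 20%, since the step may differ between formulations. Every replicate of every coating needs its own immediate reading in buffer.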